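An empty lane on a harvest gel might persuade you that your Pichia yeast never made its protein. In diluted salts, though, it can make the protein and then degrade it, possibly because the smaller ammonium reserve runs out. Adding ammonium chloride beforehand prevents the loss. Notice how readily a thin medium gets mistaken for a poor strain.

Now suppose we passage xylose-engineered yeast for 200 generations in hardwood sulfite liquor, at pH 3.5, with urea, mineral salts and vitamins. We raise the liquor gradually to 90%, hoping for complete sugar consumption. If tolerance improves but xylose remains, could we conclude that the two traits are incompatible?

Look at what we feed them. We have stressed cells on a bare recipe, where exhausting any one necessity can halt work with carbon to spare. Leftover xylose would be our empty lane. This yeast gets to xylose only after hexoses and acetate, so an early halt probably means we never selected for using it. We would be announcing a trade-off that we hadn't tested.

Don't just borrow the ammonium fix, because the evidence here is slim and nitrogen isn't the proven culprit. Put most lines on 10 grams per litre of yeast extract, let them grow dense, and check that the xylose goes. Begin every passage at OD600 0.1 or below. Some of those lines can later consume xylose on urea and minerals, and some will struggle, so screen your isolates in the concentrated cheap medium and pick by xylose remaining and final biomass.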